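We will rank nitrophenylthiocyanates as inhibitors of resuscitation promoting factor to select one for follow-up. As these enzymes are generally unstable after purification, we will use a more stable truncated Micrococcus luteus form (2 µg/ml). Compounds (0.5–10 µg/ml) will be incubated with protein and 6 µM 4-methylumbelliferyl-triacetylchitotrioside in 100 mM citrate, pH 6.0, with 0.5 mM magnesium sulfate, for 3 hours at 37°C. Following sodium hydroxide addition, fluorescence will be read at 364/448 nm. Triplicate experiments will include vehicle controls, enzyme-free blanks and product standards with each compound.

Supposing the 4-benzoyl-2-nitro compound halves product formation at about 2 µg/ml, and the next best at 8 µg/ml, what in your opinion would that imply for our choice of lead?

If I imagine this choice later proving wrong, my first suspect is colour, since nitroaromatics and their alkaline breakdown products can absorb near 364 or 448 nm. But product standards containing each compound, taken through the same incubation and hydroxide addition, would expose that loss of signal. I need something those controls cannot see.

One candidate is inhibition for the wrong reason: the hydrophobic benzoyl compound might aggregate, or its thiocyanate might react indiscriminately with protein. At roughly 284 g/mol, 2 µg/ml is about 7 µM, against perhaps 0.1–0.2 µM enzyme. Aggregation is possible there, but it would have to explain most of a fourfold lead, and nothing described points to it. Thiocyanate reactivity is shared across the series, and the conserved catalytic-domain cysteines form a disulfide, which makes them poor targets at pH 6.

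The other candidate is the truncation. It would have to shift relative potencies fourfold to erase the lead. Provided the construct retains the conserved catalytic domain, I think that unlikely, and its stability makes a three-hour comparison more trustworthy.

I would therefore choose the 4-benzoyl-2-nitro compound. It is the most potent inhibitor tested under these conditions, and its advantage should survive conversion to molarity, since a runner-up of roughly 200–300 g/mol would need about 27–40 µM. I would report about 7 µM as an apparent three-hour IC50, then follow up with a detergent check and tests of whether it inhibits full-length protein and resuscitation at concentrations that spare growing cells.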